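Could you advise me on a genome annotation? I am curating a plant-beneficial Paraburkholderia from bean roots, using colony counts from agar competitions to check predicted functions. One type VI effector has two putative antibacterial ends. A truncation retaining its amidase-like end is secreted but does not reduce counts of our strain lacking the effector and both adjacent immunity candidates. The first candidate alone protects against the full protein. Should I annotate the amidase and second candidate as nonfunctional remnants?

Please hold that annotation. Your counts would look the same if the amidase worked but Paraburkholderia resisted it independently of these genes. You need prey that it can harm.

First, express the domain with a periplasmic signal peptide in laboratory E. coli, using the secretion domain alone as a control. Toxicity shows susceptibility, although delivery still needs a competition.

Next, identify your strain's other antibacterial effectors, ideally by comparing wild-type and secretion-deficient secretomes. Their killing would mask yours, so remove them and the native study effector, keeping immunity and structural genes. Confirm that Hcp secretion persists and background killing disappears.

Restore the full effector or each truncation, alongside an empty vector, and verify secretion. Compete these attackers against both species carrying no candidate, each singly, or both. If the amidase kills E. coli and only the second candidate protects, annotate a functional pair with prey-dependent activity.

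Evidence for such resistance covers very few effectors, so yours could still be inactive. If neither species dies, try other prey or conditions before deciding.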